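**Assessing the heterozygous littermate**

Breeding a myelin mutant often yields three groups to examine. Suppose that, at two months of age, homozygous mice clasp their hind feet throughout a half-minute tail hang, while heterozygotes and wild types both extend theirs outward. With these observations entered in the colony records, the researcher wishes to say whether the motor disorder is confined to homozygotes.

Half a minute cannot settle this question. Mild neuropathy may leave the legs extended for a minute or two before they creep inward, whereas normal mice mostly remain spread for six.

Before declaring heterozygotes negative, obtain ethical approval and film them and the wild types through one continuous six-minute suspension, stopping if distress appears. Blind to genotype, measure the angle between the hindlimbs at 1–2 and 4–5 minutes. A narrower late angle than in wild types suggests mild impairment. Evidence for this timing is limited, so inspect your line's whole time course.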